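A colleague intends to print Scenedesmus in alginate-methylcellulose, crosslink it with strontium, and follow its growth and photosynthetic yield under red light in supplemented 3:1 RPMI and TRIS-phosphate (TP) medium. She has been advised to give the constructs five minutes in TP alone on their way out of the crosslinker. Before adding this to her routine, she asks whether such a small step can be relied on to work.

Yes. For the Scenedesmus strain in which it is established, it works with exactly this ink, crosslinker, light and medium. Without it, the prints look healthy at first, never grow, and lose all measurable photosynthetic yield within four days. Nobody knows why the step protects them, but it does.

She should crosslink for ten minutes in 70 mM SrCl₂, draw off the bath, and cover the constructs with TP at once. The RPMI blend replaces the TP after five full minutes. Cutting this to half a minute loses roughly four fifths of normal yield. Her TP should contain 0.75 g/L sodium nitrate in place of ammonium chloride, which in hands-on experience harms the mammalian partner cells.

She should also allow four to seven days for yield to become normal. If her strain is a different one, she should include unsoaked and TP-only constructs in her first algae-only batch, at least three per treatment, and compare them on days four and seven. My recommendation is to write the soak into her routine.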